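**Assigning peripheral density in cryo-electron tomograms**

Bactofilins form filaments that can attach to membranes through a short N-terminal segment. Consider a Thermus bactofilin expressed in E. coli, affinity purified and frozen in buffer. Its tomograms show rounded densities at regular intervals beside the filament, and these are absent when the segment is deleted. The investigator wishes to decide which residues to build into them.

Composition must be established before any residues are built. A deletion removes a segment along with its ligands, and ligands share the periodicity of their sites. For a membrane-binding protein, the ligand may be host lipid, which can apparently persist through detergent lysis, high salt and two affinity columns. Support for this comes from septin microscopy without chemical confirmation, so each new protein requires its own test.

Inspect unaveraged tomograms first, since averaging conceals merged or variably sized clusters. Compare volumes with the roughly 1.2 nm³ per kDa expected of protein.

The most informative step is to extract every construct, alongside a buffer blank, with chloroform and methanol. Identify bacterial phospholipids and detergent by mass spectrometry. Determine lipid per subunit from phosphorus in the washed organic phase, checking recovery and sensitivity with known amounts of lipid.

Positive samples are washed on resin with CHAPS, dialyzed, reassayed and frozen again. Density that leaves intact filaments and reappears with lipid should remain unbuilt. Fixed, segment-sized density in samples with no detectable lipid favors protein.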